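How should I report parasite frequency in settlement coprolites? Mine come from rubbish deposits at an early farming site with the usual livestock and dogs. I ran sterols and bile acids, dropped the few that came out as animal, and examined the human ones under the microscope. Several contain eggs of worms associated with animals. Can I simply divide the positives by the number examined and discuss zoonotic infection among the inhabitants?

That percentage could give the inhabitants their dogs' parasites. Dropping the obvious animal specimens does not guarantee that the remainder are human, since a clear human lipid signature sometimes comes with plentiful dog DNA. Dogs eating human excrement or leftovers is one untested explanation. There is too little evidence to say how common the mismatch is, or that the lipids must be wrong, so find out what your own specimens contain.

Most importantly, check host DNA in everything you plan to count. Pieces with bone or capillariid eggs deserve priority, but the plain ones belong in the run too.

1. Sample the inside of each piece, taking about 0.25 g.
2. Bead beat it for 15 minutes, then leave it with proteinase K overnight at 35°C. Clear out inhibitors with a 6–24 hour spin in binding buffer at 4°C, and clean up the clear liquid on silica.
3. Get around 2–4 million shotgun reads from each library.
4. Discard duplicates and anything under 24 bases. Run lowest common ancestor assignment on a broad database with dog, human and farm animals in it.
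5. Work out dog reads/(dog reads + human reads), showing the raw counts as well. There is no proven pass mark, so compare with blanks, nearby sediment and confidently sourced coprolites.
6. Look for short molecules and C-to-T damage at read ends in both hosts. Think about dog meat and later contamination, and see which host the gut microbiome resembles.

Now calculate your frequency from specimens where lipids and authenticated DNA both say human. Leave out the dog-dominated ones, explaining that they conflict and are possibly canine. Describe DNA failures as "human-like lipid profile, producer unconfirmed."

Don't withdraw an egg identification because parasite reads are missing, which is expected at this depth. Also remember that capillariid eggs can simply travel through a person with a meal.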